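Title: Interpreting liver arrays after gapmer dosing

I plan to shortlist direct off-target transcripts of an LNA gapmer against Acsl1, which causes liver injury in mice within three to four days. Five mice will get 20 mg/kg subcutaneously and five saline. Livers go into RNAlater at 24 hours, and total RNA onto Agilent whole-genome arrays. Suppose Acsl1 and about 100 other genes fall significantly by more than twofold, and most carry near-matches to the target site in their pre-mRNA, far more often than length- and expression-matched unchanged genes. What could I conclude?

A gapmer recruits RNase H1 to RNA it pairs with, including introns in nuclear pre-mRNA, and high-affinity LNA wings let it tolerate some mismatches. Direct off-targets should therefore fall early and carry near-matches to the intended site. The fall in Acsl1 shows that the compound reached the liver and was active.

The main alternative is that these genes fell because of developing liver injury or loss of Acsl1 function. Sampling at 24 hours, ahead of overt injury at three to four days, limits that contribution, although early stress responses are possible. More decisively, secondary responses have no reason to select genes complementary to this particular oligonucleotide. Long transcripts contain more near-matches by chance, and well-expressed ones make decreases easier to detect, but your matched comparison accounts for both. Secondary effects may contribute a few genes, but they cannot reasonably explain the strong enrichment.

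You could conclude that the gapmer causes widespread, sequence-dependent off-target knockdown in liver, most likely through RNase H1, and that the downregulated genes with near-matches form a sound shortlist of direct off-targets. Rank them by depth of knockdown and predicted binding strength, favouring sites well paired across the DNA gap, and put genes without a match in a lower tier. Which of them, if any, drives the injury is a separate question, but the shortlist you wanted is well supported.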